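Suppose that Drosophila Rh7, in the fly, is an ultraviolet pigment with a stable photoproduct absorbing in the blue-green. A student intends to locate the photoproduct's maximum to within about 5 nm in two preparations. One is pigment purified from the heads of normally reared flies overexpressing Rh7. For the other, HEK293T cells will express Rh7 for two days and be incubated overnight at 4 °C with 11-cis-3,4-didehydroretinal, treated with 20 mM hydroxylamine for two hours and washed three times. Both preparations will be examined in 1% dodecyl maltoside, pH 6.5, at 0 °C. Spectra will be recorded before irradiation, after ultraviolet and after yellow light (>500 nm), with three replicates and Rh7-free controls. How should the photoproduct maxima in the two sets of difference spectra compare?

Let's draw the two chromophores, because the spectrum belongs to the opsin and chromophore together. Normally reared flies supply 3-hydroxyretinal. Reconstitution in cultured cells was developed with vertebrate pigments given their native retinal, and it reproduces a native spectrum only if the conjugated system stays the same.

Does losing the fly's hydroxyl matter? It sits on a saturated ring carbon, outside the conjugation, so ordinary retinal would probably shift the peak by only a few nanometres to roughly ten. But here we are adding 3,4-didehydroretinal, the A2 chromophore. Its extra ring double bond extends the conjugation and remains after photoisomerisation. The resulting red shift is small for ultraviolet pigments, but typically reaches tens of nanometres for states absorbing in the blue-green. We could therefore see similar dark spectra and still have photoproducts differing by several times our 5 nm tolerance.

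Could subtraction remove or disguise that shift? The Rh7-free controls remove background, but cannot correct a property of the bound chromophore. The ultraviolet dark state also absorbs little near the photoproduct's peak, so each positive lobe should lie close to its true maximum, and incomplete conversion mainly changes its height.

So we should expect the HEK293T photoproduct to peak at a longer wavelength, by roughly 20 to 40 nm, with yellow light giving approximately mirror-image difference spectra in each preparation. To locate the native maximum within 5 nm, we should use the fly-head pigment, or reconstitute the cell-expressed opsin with 11-cis-3-hydroxyretinal.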